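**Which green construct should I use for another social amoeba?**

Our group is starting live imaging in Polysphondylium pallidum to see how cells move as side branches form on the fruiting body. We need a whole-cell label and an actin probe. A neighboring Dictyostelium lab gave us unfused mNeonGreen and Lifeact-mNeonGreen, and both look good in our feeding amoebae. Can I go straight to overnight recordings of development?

Run a developmental pilot first. Both gifts leave the C-terminal end of mNeonGreen free. In Dictyostelium discoideum, that design can look excellent in feeding cells and then shed most of its signal by the slug stage. Results are mixed between labs even there, and they do not establish a problem in your species, so you need your own comparison.

The Dictyostelium remedies are easy to try. For actin, encode mNeonGreen first, then a linker, then Lifeact. For the whole-cell label, or anything requiring the fluorophore at the end, use Achilles with ordinary GFP optics. Add Lifeact-Achilles as a comparator, treating it as unvalidated.

Keep the plasmid backbone, promoter and acquisition settings constant across old and new versions. Measure feeding amoebae and both ends of about ten multicellular structures per construct, with no unlabeled cells added. Following background subtraction, divide the multicellular median by the amoeba median. A value far under the corresponding Achilles value suggests a tag problem. If your originals hold up, localize correctly and form no aggregates, keep them.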